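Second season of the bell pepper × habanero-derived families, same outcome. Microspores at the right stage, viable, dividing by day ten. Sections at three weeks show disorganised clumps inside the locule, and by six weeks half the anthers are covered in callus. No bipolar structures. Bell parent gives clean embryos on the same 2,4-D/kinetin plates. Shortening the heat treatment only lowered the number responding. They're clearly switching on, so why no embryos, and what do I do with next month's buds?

My best bet is that these families get more auxin than they can tolerate once division starts, so the microspores proliferate without establishing polarity. Keep the original heat treatment, since induction works, and change what follows.

Split each plant's buds across these treatments, aiming for 100 anthers per family in each, with the bell parent alongside:

- Keep your current protocol as the control.
- Transfer at day 7 to 12, ahead of your usual timing, to medium with 0.1 mg/L kinetin and no 2,4-D. I'd prioritise this if buds are scarce.
- Cut 2,4-D tenfold, with the same early transfer.
- Use hormone-free medium with 0.25 to 0.5% activated charcoal throughout, in case their own hormones suffice.

Section a few anthers at three weeks. Compact globules with a smooth protoderm would support the auxin explanation and give you an early winner. Check where the outer callus starts, too, because filament and wall tissue can overgrow microspore structures. Trim filaments completely and discard bruised anthers.

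If everything still forms clumps, the habanero background is probably limiting. Try shed-microspore culture, using liquid over charcoal-containing Nitsch medium with 2% maltose, for a week at 9 °C and then at 28 °C in darkness. Keep families separate, since response probably segregates, and fall back on the best responders or a backcross to the bell parent.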